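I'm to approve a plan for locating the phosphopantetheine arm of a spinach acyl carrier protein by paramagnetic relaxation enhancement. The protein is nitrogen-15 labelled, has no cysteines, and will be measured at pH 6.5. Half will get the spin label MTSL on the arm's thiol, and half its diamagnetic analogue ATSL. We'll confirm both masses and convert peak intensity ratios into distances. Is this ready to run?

Stray labelling is the obvious worry, but without cysteines the arm offers the only thiol.

I'm less comfortable letting one modified molecule stand in for another. Every attachment brings its own bulk and stickiness, and can make or break contacts while routine checks look fine. A triple epitope tag nearly silences the human TRPM2 channel, probably by disturbing a neighbouring domain, although the channel reaches the cell surface normally.

Our reassuring check is the mass, and our attachment swings within reach of the protein's surface. In one type I carrier, ATSL restricts the arm and produces two long-lived states, probably docked ones, despite a single mass. The most informative peaks double. Dividing by one component would inflate my ratios roughly twofold and put the arm too far from the very residues it visits. For spinach this is only a suspicion, but it's cheap to avoid.

I'll send the plan back with the reference changed to the MTSL sample itself, reduced so that it differs by one hydrogen atom. After collecting all paramagnetic data, we'll add fivefold excess ascorbic acid and wait two hours at 25 °C. We'll recheck the pH, confirm that bleached peaks have returned and stopped growing, and measure again. Then I'll overlay that spectrum on one of the holo protein, with its arm bare, and reject the reference if peaks are doubled.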